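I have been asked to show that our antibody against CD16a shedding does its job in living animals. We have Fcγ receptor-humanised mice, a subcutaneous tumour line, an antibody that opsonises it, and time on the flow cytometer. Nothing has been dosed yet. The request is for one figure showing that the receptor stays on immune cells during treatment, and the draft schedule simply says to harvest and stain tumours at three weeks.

What does this figure need? It needs cells that lose CD16a under the opsonising antibody, so that there is something to rescue, and whose staining mainly tracks that loss.

The tumour is tempting because NK cells meet coated targets there. But surface CD16a reflects synthesis and internalisation as well as cleavage. Tumour NK cells and macrophages can show less CD16a under a combination that is slowing growth, so I could end up rejecting a working blocker. Receptor engagement and TGF-β are possible causes, though unproven.

I will therefore make blood NK cells the primary readout. With cetuximab, they lose CD16a and the blocker prevents it. Blood monocytes are a poor substitute, since they may lose none.

My steps are these:

1. I will set up isotype, opsonising antibody, combination and ideally blocker-only groups, with 7–10 mice each.
2. I will give 0.1 mg of each antibody on days 5 and 6, then weekly.
3. On day 21, I will collect anticoagulated blood, lyse red cells and stain promptly in the cold, using an anti-human CD16 clone confirmed not to compete with the blocker.
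4. I will gate live CD45⁺CD3⁻NK1.1⁺ singlets, excluding myeloid cells and never defining NK cells by CD16.
5. With positivity set by a fluorescence-minus-one control, I will plot 100 × CD16a⁺ NK cells / all NK cells per mouse.
6. I will confirm that opsonising antibody alone falls below isotype, then test whether the combination exceeds it. A pilot will size both differences before I set acceptance limits.

If blood is unclear, I will stimulate NK cells with PMA and look for preserved surface CD16a and reduced soluble CD16a. Cells with non-cleavable CD16a can reveal whether the blocker itself dims staining.

The blood–tumour contrast rests on one blocker, model and time point, and some partner antibodies raise blood NK CD16a, so my pilot must use our own pair.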